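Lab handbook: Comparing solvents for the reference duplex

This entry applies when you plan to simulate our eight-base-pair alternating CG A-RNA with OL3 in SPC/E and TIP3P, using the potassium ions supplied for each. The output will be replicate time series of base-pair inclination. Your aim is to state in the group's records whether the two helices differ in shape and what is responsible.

A quick two-setup comparison would credit water with a gap that comes in large part from the potassium parameters.

1. Build both waters with both ion sets, so that each factor changes alone.
2. Fix box size and ion numbers, so that concentration cannot interfere.
3. Average inclination over the central four pairs, because ends fray.
4. Compare ion sets within each water, since the two swaps may differ.
5. Record ions as the cause if inclination follows them, water if it stays with the solvent, and both if it is intermediate or the swaps disagree beyond noise.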